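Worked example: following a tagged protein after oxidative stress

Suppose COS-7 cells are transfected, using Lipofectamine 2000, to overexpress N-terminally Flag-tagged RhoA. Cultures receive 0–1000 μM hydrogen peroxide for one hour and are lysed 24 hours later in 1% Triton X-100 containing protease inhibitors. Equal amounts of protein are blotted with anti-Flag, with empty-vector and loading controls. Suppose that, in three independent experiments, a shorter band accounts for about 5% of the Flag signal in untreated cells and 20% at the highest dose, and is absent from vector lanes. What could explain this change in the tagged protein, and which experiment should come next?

Since the tag is N-terminal and the vector lanes are blank, I read the shorter band as an N-terminal piece of the expressed RhoA. What else differs between the treated and untreated samples?

My first thought is that overexpression could expose RhoA to cleavage that the endogenous protein escapes. But all the cultures were transfected alike, so this could explain the basal 5% without explaining the rise. Peroxide might act preferentially on excess RhoA, which limits extrapolation to the native protein, but the change in the tagged protein would still be real.

Next I consider the denominator. Loading errors cancel within a lane, and poorer transfer of a small fragment should be similar between lanes. Selective loss of full-length protein, through degradation or Triton insolubility, would not cancel. However, the fragment-to-intact ratio moves from 5:95 to 20:80, nearly fivefold. With the fragment constant, about 80% of intact RhoA would have to disappear, which would be obvious against the loading control. A modest loss cannot explain it.

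Finally, a day after 1 mM peroxide, the treated culture may contain many more dying cells. Their proteases could contribute substantially, but that would be a route from oxidative stress to cleavage, and it calls for identifying the protease.

My likeliest explanation is that peroxide promotes proteolysis of Flag-RhoA, with slower clearance of the fragment as a possible contributor. I would next repeat the treatment with separate caspase, calpain and proteasome inhibitors, such as z-VAD-fmk, calpeptin and epoxomicin, sampling over time and measuring viability. I would lyse directly in hot SDS and quantify both bands separately. An inhibitor that prevents the rise would implicate its target in producing the fragment, while one that enhances it would suggest a role in clearance. Testing endogenous RhoA with an N-terminal antibody would follow.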